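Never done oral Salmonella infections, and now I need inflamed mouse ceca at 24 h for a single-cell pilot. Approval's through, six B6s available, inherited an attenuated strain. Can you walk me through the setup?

Check your strain first. It needs intact SPI-1 and resistance to the pretreatment antibiotic. Generally, invA or invG mutants won't inflame by 24 hours, and aroA can be weaker. Streptomycin is standard, but depending on the microbiota, ssaV (SPI-2) mutants can colonize after it yet barely inflame. For those, use ampicillin if the strain is resistant. Otherwise, use wild-type SL1344 with streptomycin. Check that your approval covers the choice.

Fast the mice for four hours and have someone experienced gavage 20 mg antibiotic in 50 µL sterile water. After 24 hours, fasting as before, give four mice about 5 × 10^7 CFU of washed, late-log culture in 100 µL PBS, and two separately housed controls PBS alone. Plate the inoculum to confirm the dose.

Harvest 24 hours later, checking for small, pale, thick-walled ceca before committing single-cell reagents. Plate the contents, fix a sliver for H&E and dissociate the rest immediately under BSL-2 conditions. Rehearse the dissociation on spare tissue, and avoid freezing the cells, which loses neutrophils.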